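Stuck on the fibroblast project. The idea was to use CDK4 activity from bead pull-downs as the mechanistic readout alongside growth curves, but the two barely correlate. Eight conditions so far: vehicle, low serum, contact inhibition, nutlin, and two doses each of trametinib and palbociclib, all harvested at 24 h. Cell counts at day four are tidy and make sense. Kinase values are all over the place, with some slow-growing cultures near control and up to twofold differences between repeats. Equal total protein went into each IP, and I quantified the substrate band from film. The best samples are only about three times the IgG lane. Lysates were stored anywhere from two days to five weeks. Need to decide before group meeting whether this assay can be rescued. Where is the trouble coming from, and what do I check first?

The assay may be rescuable, but it is currently too noisy, and it cannot report palbociclib inhibition in cells. I see four problems, in order of priority.

1. The signal is weak and poorly quantified. With only threefold over IgG, small differences in bead loss or washing matter, and film has a narrow linear range. Use a digital imager or phosphorimager, preclear, and try about 500 µg of protein per IP. Blot the beads for CDK4 and cyclin D1, since equal input does not guarantee equal recovery.
2. Palbociclib washes out during the IP, so those cultures can arrest yet give normal or high activity. Analyze them separately. This does not explain high activity after low serum or contact inhibition.
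3. Storage may be costing activity. Plot your existing values, relative to vehicle, against lysate age. In future, snap-freeze single-use aliquots at −80 °C and match storage times. Use a mild detergent, such as 0.1% Tween 20, with protease and phosphatase inhibitors.
4. The readouts measure different things. Day-four counts accumulate effects that a 24 h sample can miss, and nutlin acts through p21, which also inhibits CDK2. EdU labeling at 24 h is a fairer comparison.

First, replot without palbociclib and see whether the slow-growing outliers disappear. Then make one fresh vehicle lysate and run triplicate IPs, a half-input IP, an IgG control and a reaction with 1 µM palbociclib added directly. Include a serum-starved lysate too.

I would continue if the replicates agree within about 20%, half the input gives roughly half the background-subtracted signal, and both palbociclib and starvation bring it close to IgG. Scattered replicates point to handling, while signal that resists palbociclib suggests another kinase.

If that fails, switch to phospho-Rb and total Rb westerns plus EdU, bearing in mind that CDK2 also phosphorylates Rb. Your stored lysates should do for the westerns, so you could have those ready for group meeting either way.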